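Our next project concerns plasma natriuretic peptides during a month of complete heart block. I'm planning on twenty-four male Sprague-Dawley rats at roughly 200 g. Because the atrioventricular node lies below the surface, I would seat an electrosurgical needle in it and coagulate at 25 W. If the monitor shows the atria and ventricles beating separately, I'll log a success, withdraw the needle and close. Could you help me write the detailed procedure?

Logging success at that moment would count rats that are about to bleed to death. In males of this strain and size, a needle embedded at 20–25 W often sticks and causes fatal hemorrhage, probably by tearing muscle as it comes out. Lasting block doesn't require penetration. With surface contact, expect most to remain blocked at four weeks, though about one in ten will still die.

Write the procedure this way:

1. Make the electrode from 3 cm of straight 0.8 mm iron wire, polishing the end until it is round. Mount it on a monopolar pencil with insulating tape. Width matters, because a 2.0 mm tip usually touches the aorta and causes a fatal bleed.
2. Establish anesthesia, ventilation and analgesia, and put the return electrode on the back.
3. Open the right third intercostal space. Hold back the right auricle with a sterile cotton swab to reveal the fat pad between the auricle and aortic root.
4. Lay the tip between that pad and the aorta. Do not puncture the muscle or contact the vessel.
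5. In coagulation mode, give 25 W for 3 seconds. Using 20 W for 5 seconds works about equally well.
6. Look for a slow, regular ventricular rhythm unrelated to the P waves. If block is absent a minute later, make just one more application.
7. Close, monitor closely for two hours, and record five minutes of electrocardiogram after one, two and four weeks.

Experience isn't uniform across laboratories, and needles do succeed in some, so verify the choice on your equipment. Try both tips on fresh cadaver hearts, watching for adhesion, tears and aortic clearance. A needle that slips out cleanly is still an option. Then run a small approved pilot, scoring first-hour bleeding deaths and four-week block among every rat that has surgery. Adjust the tip or power if either disappoints, and order the twenty-four once both are satisfactory.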